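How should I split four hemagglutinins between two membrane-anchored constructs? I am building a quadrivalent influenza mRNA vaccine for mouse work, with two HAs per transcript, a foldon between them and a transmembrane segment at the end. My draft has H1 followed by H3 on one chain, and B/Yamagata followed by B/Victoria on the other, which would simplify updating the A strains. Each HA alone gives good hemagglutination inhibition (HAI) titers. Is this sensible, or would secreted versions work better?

Change the pairing first. Your draft places B/Victoria behind another HA, where its HAI response can be very weak. Give each B HA the position immediately after a signal peptide, for example Victoria then H3 on one chain and Yamagata then H1 on the other. Influenza A HAs tolerate coming second. Secreted and anchored pairs tend to perform alike, so removing the anchor is unlikely to rescue the draft.

Use complete ectodomains, with glycine-rich linkers around each foldon and a long one after it. Extra foldons or spacing will not make the two slots equivalent. B HA might need a free N-terminus, although nobody should treat that explanation as established.

Support for this rule is narrow, resting on a single Victoria strain, so check yours. Verify full-length expression at the cell surface, then vaccinate alongside a mixture of the four separately encoded HAs. For all four strains, report the geometric mean HAI ratio and its confidence interval, using 2^(mean log2 fusion titer − mean log2 mixture titer).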